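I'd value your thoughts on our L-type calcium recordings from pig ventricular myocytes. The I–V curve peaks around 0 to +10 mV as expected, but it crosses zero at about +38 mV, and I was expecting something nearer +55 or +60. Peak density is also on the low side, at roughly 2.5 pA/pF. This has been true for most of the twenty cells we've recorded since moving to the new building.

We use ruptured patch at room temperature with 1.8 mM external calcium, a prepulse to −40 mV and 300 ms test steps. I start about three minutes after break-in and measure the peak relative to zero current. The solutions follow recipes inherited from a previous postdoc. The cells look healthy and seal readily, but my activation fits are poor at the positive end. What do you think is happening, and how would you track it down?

My best bet is an outward current overlapping the calcium current. Measured against zero, leak or residual potassium current lowers both the peak and the apparent reversal. A voltage offset would shift your I–V peak too.

Record before and just after adding 200 µM cadmium, then subtract. If the difference current stays inward to +50 mV or beyond, you have contamination. I'd consider these causes in order:

- Potassium current leaves an outwardly rectifying remainder. Remake the solutions with caesium replacing potassium on both sides, 20 mM internal TEA, and CsOH for titration.
- Leak leaves a linear remainder. Insist on gigaseals and analyse the difference current.
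- Calcium-activated chloride current is prominent in pig and also disappears in cadmium, so suspect it if the difference current still reverses early. Use 10 mM internal EGTA or BAPTA.

Your density is plausible for pig at room temperature. If it falls during repeated steps to +10 mV, suspect rundown and use fresh internal with 5 mM MgATP, kept on ice. If the problem persists, check the calcium stock and try another lab's water, given the move.

For activation, fit the subtracted I–V up to about +30 mV with a Boltzmann times driving force, leaving reversal free, because calculated conductance becomes unreliable near reversal.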